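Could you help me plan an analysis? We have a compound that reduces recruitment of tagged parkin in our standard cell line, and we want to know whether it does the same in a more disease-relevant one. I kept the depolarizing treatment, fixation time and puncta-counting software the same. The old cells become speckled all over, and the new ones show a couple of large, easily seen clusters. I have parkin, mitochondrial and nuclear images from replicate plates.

Those large clusters are the important detail. Your compound could drain much of their parkin without changing their number, so counts may miss its effect even with a convincing positive control. I suggest this plan.

1. Confirm the pattern in control images, and raise any size limit that rejects clusters.
2. Commit now to two primary readouts per cell: combined cluster area, and mean cluster brightness divided by the mean brightness of the remaining cytoplasm. Record the share of cells lacking clusters, which have zero area and no ratio.
3. Assess each readout on depolarized versus untreated wells with (median₁ − median₂)/√(MAD₁² + MAD₂²). Each MAD is the median absolute deviation across wells multiplied by 1.4826. The evidence is too limited to name a universally best measure, so also see whether a submaximal stimulus reads as intermediate.
4. Revisit the fixation time, because both the new cells and the compound could slow recruitment.
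5. Run several doses with and without depolarization on independent plates, reporting counts as well.

Falling area and intensity would support reduced recruitment at that time, once you have checked for cell loss and changed mitochondrial clustering.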